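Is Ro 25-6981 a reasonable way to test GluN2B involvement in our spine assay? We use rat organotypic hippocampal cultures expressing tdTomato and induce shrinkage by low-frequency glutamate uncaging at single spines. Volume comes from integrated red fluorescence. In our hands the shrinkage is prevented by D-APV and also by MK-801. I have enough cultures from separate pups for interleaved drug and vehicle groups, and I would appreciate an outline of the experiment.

Yes, it is reasonable in your preparation. The drug gives false negatives where agonist binding to GluN2B drives shrinkage without ion flow, as can happen with bath NMDA in acute slices. There, shrinkage survives pore block, and you need a glutamate-site competitor such as conantokin-G. Your shrinkage is prevented by the pore blocker MK-801, which indicates that it needs ion flow. An inhibitor that reduces GluN2B current is therefore informative.

1. Assign sister cultures to vehicle or Ro 25-6981. A common selective concentration is 1 µM. Allow ample preincubation, because block develops slowly and depends on activity, and keep the drug present throughout.
2. Confirm in separate recordings that your solution reduces isolated NMDA receptor currents.
3. Collect a 30-minute baseline of the target spine and unstimulated neighbors. Set a drift limit beforehand, such as 7% on a fitted line, and apply it to both groups.
4. Deliver your established uncaging protocol, matching laser power and depth between groups, and image for another hour.
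5. With treatment labels hidden, subtract background from integrated spine fluorescence and correct for overall brightness changes. Divide each value by that spine's baseline mean to obtain F/F₀.
6. Average the values at 50–60 minutes for each pup and condition, and compare conditions with pups as replicates. Choose the number of pups from your pilot variance.

Less shrinkage in the drug would support a role for current through GluN2B-containing receptors. Unchanged shrinkage would be less decisive, because receptors containing both GluN2A and GluN2B are only partly inhibited and the remaining current might suffice. Deleting the subunit would give stronger confirmation in either case, but you can start with the experiment you planned.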